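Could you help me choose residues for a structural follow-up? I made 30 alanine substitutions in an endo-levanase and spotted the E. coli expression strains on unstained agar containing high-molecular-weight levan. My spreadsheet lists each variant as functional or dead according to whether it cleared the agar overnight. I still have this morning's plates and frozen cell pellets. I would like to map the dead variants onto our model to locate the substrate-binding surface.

Revisit the dead category before mapping anything. Limited cleavage can increase the turbidity of levan agar, and even highly active clones may fail to clear it. Your map could therefore highlight residues that the enzyme does not need.

First, rescore every spot for cloudiness and clearing separately, with wild type and empty vector for comparison. Either change makes a variant a candidate for retained activity.

Next, sample agar beneath the growth, inside each zone, at its margin and far away, including unchanged spots and controls. Melt the plugs at 100°C and run 0.5 µL by silica thin-layer chromatography against levan, fructose, sucrose, 1-kestose and nystose. Uncut levan remains at the origin, while a ladder absent from distant and empty-vector agar supports endo-cleavage. Start with wild type, because the visual pattern is not known to hold for every enzyme.

Finally, measure initial reducing-sugar release in lysates and check how much soluble enzyme each contains. Map the substitutions that lower the rate despite normal soluble expression. Halo clarity cannot supply that ranking.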